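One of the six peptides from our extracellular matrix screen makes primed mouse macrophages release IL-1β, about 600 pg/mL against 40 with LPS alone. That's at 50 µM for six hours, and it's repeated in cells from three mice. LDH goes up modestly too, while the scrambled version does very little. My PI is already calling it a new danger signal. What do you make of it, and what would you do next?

It looks reproducible, but my first bet is that the peptide damages membranes or lysosomes and so activates NLRP3. Many amphipathic or aggregating peptides do that at 50 µM, and scrambling can destroy both properties. The LDH could reflect either direct lysis or pyroptosis.

I'd work through these in order:

- Check for aggregates in medium at 200×, and test whether spinning them out removes the activity. Hydrophobic peptides prepared in water can remain as particles that activate NLRP3 when engulfed. This may not apply to yours, so compare your stock with fresh powder dissolved in neat DMSO, matching final DMSO. Cytochalasin D tests for uptake but can also reduce responses to dissolved peptide.
- Run 1 to 50 µM, measuring IL-1β and LDH at one, three and six hours, with and without 1 µM MCC950. Use nigericin as the positive control. If both readouts fall, that suggests NLRP3-driven pyroptosis. If only IL-1β falls, damage is probably upstream. If neither falls, suspect lysis or another inflammasome. NLRP3 dependence confined to a particulate preparation suggests an artefact.
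- Blot supernatants for mature IL-1β and cleaved caspase-1, because ELISAs can detect precursor spilled from dying cells.
- Repeat with an independently synthesised, endotoxin-tested batch. Include unprimed cells and measure TNF to see whether it also primes.

If those hold up, confirm in NLRP3 or caspase-1 knockout cells. Calling it a danger signal then needs evidence that the fragment is produced in injured tissue at active concentrations. For now, I'd tell your PI that you have a sequence-dependent inducer of IL-1β release, and that the aggregate check and MCC950 experiment could clarify a lot within a week.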